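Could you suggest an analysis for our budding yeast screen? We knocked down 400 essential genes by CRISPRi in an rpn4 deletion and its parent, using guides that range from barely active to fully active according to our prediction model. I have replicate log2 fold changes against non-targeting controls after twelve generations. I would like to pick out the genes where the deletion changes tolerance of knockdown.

Build two hit lists and report their union. Scale predicted strength from 0 to 1 and fit each gene's curve in each strain, leaving fitness at zero unconstrained. For the first list, average deletion minus parent across strengths, which gives the signed area. For the second, take that difference at strength zero. Either score qualifies a gene if its 95% bootstrap interval, including replicate variation, excludes zero.

Area alone can overlook fragile genes that become more fragile, because moderate and strong guides flatten both strains alike. Retest those candidates individually, expecting a weak guide to separate the strains.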